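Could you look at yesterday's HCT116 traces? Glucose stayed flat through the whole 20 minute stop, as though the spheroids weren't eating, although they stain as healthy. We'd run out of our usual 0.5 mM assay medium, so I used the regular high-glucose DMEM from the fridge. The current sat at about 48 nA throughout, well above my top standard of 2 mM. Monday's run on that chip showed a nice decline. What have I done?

You've almost certainly saturated the sensor. High-glucose DMEM contains 25 mM glucose, 50 times your usual level and over 12 times your top standard. Up there, the enzyme layer is limited by oxygen or its own turnover, so the current barely responds to glucose. Even a linear sensor would struggle, since a 0.1 mM fall is 20% of your usual medium but only 0.4% of this one.

The spheroids were very probably eating normally, and the chip is unlikely to be harmed. I'm going on your description, but a steady 48 nA fits well. Yesterday's run can't be converted to a rate, so mark it as out of range and repeat it:

1. Make more assay medium from glucose-free DMEM with your usual supplements, adding 25 µL of 1 M glucose per 50 mL. Alternatively, mix one part high-glucose DMEM with 49 parts glucose-free. Use dialysed serum if you need any, because 10% ordinary FBS can add roughly another 0.5 mM.

2. Flush the chip and tubing until the current returns to its usual baseline, allowing 20 to 30 minutes. Just 2% carryover would double your glucose, so replace the reservoir too.

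3. Rerun the standards up to 2 mM at assay temperature and compare with Monday's. A modest loss of sensitivity is fine if the response is still linear and stable.

4. Equilibrate the spheroids in assay medium for 30 to 60 minutes, or your usual time, then repeat the 20 minute stop. Use fresh spheroids if the result must compare directly with Monday's.

If glucose-free DMEM isn't available, HEPES-buffered Krebs with 0.5 mM glucose will do for a short check, although rates may differ from those in full medium.

Should the trace stay flat at 0.5 mM, let the standards guide you. A poor response points to the enzyme layer, which may need replacing. With a good response, check that the flow really stops and that the spheroids are still sitting near the electrode.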